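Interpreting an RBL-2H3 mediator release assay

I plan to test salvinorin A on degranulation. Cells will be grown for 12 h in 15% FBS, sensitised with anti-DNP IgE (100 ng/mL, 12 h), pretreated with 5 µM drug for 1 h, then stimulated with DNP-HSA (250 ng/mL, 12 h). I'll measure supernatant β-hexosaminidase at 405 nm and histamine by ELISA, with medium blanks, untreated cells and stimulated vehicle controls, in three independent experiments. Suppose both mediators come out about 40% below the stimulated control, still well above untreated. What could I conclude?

Let's start with what reaches the supernatant. Histamine and β-hexosaminidase are both stored in granules, and most antigen-triggered release happens within the first hour. We measure one by enzyme activity and the other by antibody binding, so a matching fall is hard to blame on the drug inhibiting the enzyme or absorbing at 405 nm.

Could we simply have fewer living cells? For that to explain the result, we would need to lose roughly 40% of the responding cells by about the time antigen arrives, after only an hour of drug. That would be severe, rapid toxicity for 5 µM salvinorin A, which is not known as a general cytotoxin at this concentration. Cells that ruptured would also spill both mediators, tending to raise our readings. Slower death or reduced growth would come after most of the release had happened. A viability reading on the remaining cells would be useful confirmation, but cell loss is an unlikely explanation.

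What about the long collection? Over 12 hours we accumulate some spontaneous release, and any serum present contributes its own hexosaminidase activity. Our medium blanks and untreated cells account for those backgrounds, and the stimulated vehicle wells share the same timing. We lose information about the speed of release, but the comparison remains fair.

So we can conclude that pretreatment with 5 µM salvinorin A partially inhibits IgE/antigen-induced mediator release from RBL-2H3 cells, with reduced degranulation the likeliest reading. We should subtract the untreated baseline before quoting inhibition of antigen-specific release, which will come out somewhat above 40%. The experiment doesn't tell us whether the κ-opioid receptor is responsible, or whether primary mast cells would respond in the same way.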